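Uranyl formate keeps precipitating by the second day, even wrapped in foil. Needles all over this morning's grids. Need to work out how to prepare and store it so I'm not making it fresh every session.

Freeze it in single-use aliquots, since uranyl formate only lasts a day or two as a liquid, even in foil.

For 0.75%, add 37.5 mg to 5 mL of freshly boiled ultrapure water and stir for five minutes in the dark. Add about 6 µL of 5 M NaOH, stopping when the yellow deepens slightly, because excess precipitates it. Stir another five minutes, filter at 0.22 µm, snap freeze 50 to 100 µL portions, and store dark at minus 80°C, where they keep for months.

Thaw one per session, spin hard for five minutes, and pipette from the top. Put leftovers in uranium waste.

If fresh stain also gives needles, suspect phosphate in your sample and wash grids with water first. Uranyl acetate is slightly grainier but keeps for months refrigerated.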